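Complementation is meant to prove that a mutation causes a defect, by supplying a good copy of the gene. In Pseudomonas lacking the chromosome partition gene parB, an integrated copy can restore normal-looking protein levels while cells still missegregate their chromosomes. The reason is unknown.

My other reading was on lettuce. Plants strongly expressing the red pigment reporter RUBY can grow vigorously and make yellow pollen, yet set hardly any seed when selfed. They seem to be male sterile, possibly because the pigment is costly to make.

In each, seeing the product gives too much confidence that it works.

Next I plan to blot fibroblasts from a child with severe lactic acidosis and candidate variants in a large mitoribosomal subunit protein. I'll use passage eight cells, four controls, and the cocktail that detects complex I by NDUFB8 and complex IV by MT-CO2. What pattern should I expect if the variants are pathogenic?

I too would be looking at a product and inferring performance, although performance has further requirements that can fail unseen. MT-CO2 corresponds to the ParB band or the pollen, and oxidase activity to segregation or seed. The resemblance is only one of logic, but it warns me that I could wrongly clear complex IV, then doubt the variants because only complex I seemed affected.

Both bands may fall, and that would be informative. But low NDUFB8 beside normal MT-CO2 is also compatible with severe mitoribosomal disease and real complex IV deficiency, even though MT-CO2 is mtDNA-encoded. The evidence is too thin to give odds. I'll probe nuclear-encoded COX4 on its own membrane and measure enzyme activities. If complex IV activity is below our reference range, I'll call it deficient however strong the MT-CO2 band is.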